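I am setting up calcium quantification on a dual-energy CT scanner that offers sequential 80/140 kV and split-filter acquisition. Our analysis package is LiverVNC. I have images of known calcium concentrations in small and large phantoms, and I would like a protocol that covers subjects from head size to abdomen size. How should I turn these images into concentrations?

The usual approach is to enter one calcium ratio and keep the defaults, but the default beam-hardening correction then applies iodine's size adjustment, which is too strong for calcium. In an abdomen, expect sequential scans to retain visible calcium and read around 20% low. Split-filter values can hit the top or bottom of the HU scale, apparently because the adjusted ratio gets close to one or passes it.

The failures differ because a bigger object can increase the sequential ratio and decrease the split-filter ratio. Those directions are not established for every scanner, so begin by finding yours.

Plot low-energy against high-energy HU across concentrations, separately for each phantom and mode, and compare the slopes. Switch the iodine correction off and enter the slope matching your subject's size and acquisition. You need both changes, as a mismatched slope still causes substantial error, especially with the split filter.

Set the basis materials to match the background and build an enhancement-to-concentration line for each configuration. Accept the protocol when virtual non-contrast values stay near the blank's across concentrations. Extra dose will not cure a remaining bias.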